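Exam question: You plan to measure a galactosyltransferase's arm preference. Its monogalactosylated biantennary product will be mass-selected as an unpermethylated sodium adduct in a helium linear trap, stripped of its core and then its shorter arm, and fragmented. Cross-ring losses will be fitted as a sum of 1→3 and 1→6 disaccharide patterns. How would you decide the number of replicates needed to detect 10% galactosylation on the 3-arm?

Model answer: Leftover substrate won't interfere, because it differs in mass from the selected product.

The fit, however, treats patterns from intact small molecules as valid for an ion manufactured in stages. If manufacture alters the pattern, a fit assigns the discrepancy to whichever other component is available. Replication only makes that error more precise.

Here the 6-arm product loses its 3-arm last, which happens to enhance the 90 Da loss by an unknown mechanism. Even a perfectly 6-selective enzyme would appear to yield a 1→3 component carrying about 30% of the cross-ring signal.

No replicate count helps until the reference is corrected. For losses of 60, 90 and 120 Da, use 4 : 6±1 : 1±0.5 for 1→6 on this route, and reserve a 1→3 assignment for fivefold dominance of the 90 Da loss. Suspect a mixture between those limits. Allocate runs to the reversed cleavage order, where the 6-arm product should give the ordinary 5:3.5:1. These tolerances cannot exclude a minor isomer, so the 10% target needs an independent separation.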